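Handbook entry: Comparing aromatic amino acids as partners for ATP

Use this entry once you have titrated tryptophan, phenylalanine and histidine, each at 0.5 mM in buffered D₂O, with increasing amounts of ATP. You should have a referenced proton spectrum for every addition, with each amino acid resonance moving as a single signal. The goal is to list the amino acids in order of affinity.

1. Follow all resolved, nonexchanging protons and record which groups have none. Reading just one peak per amino acid is risky because its neighbor could give the opposite order.

2. Diagnose each proton by fitting δ = δ₀ + Δδmax·f. With ATP concentration L in excess, f = L/(Kd + L). When Kd nears the amino acid concentration P, allow for depletion with f = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

3. Look for saturation. Never rank straight lines, which fix only Δδmax/Kd. Check early plateaus and outliers for pH changes, metal binding and reference drift, since these also move peaks.

4. Find fragile fits by refitting several hundred times from different guesses, dropping a random point each time. Use replicates or a bootstrap for confidence intervals, because the refit spread is too narrow.

5. **Rank by one shared Kd per amino acid when its protons agree or the outliers have small or nearly linear shifts.** Let each proton keep its own δ₀ and Δδmax, and display the individual constants alongside. Joint fitting favors large, informative shifts, whereas averaging gives poor curves equal influence.

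6. Report an apparent Kd for each proton if large, saturating shifts conflict, since pooling would hide this. The warning signs are patterned residuals in those curves under the shared fit, or intervals for log Kd differences that exclude zero.

7. Rank about 10,000 draws from the bootstrap distributions and count the placings to show how firm the order is.

8. Remove each proton in turn and rank again. Claim tighter binding only where the order holds. Otherwise, label it probe-dependent and identify the deciding proton.

9. Verify important rankings with a different technique, because pooling remains unvalidated for amino acids binding nucleotides.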